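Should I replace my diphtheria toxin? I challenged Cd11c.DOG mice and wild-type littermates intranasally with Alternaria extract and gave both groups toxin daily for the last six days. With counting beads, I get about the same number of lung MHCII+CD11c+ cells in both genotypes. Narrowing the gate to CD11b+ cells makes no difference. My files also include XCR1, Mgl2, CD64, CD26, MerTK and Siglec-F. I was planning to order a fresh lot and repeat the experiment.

Flat totals like these can arise when populations inside one gate move in opposite directions. During repeated CD11c-directed depletion in inflamed lung, conventional dendritic cells (DCs) die while CD64+ inflammatory DCs can rise above control levels and hide the entire loss. Those cells are CD11b+, so your narrower gate has the same problem.

Reanalyse before reordering. Remove macrophages using MerTK, Siglec-F and CD64 in combination, since discarding everything CD64+ would also remove the inflammatory DCs. Gate XCR1+ cDC1s, then split CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs. Find Mgl2+ cells within the cDC2s, setting boundaries on your challenged controls.

For each subset, calculate depletion as 1 − (mean transgenic count / mean wild-type count). If cDC1s and Mgl2+ cDC2s fell while inflammatory DCs filled the gap, your toxin worked. Suspect failure if cDC1s and alveolar macrophages persist.

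The evidence for this offset comes from one strain and lung model, so plot your subset counts beside the totals to see whether it applies.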